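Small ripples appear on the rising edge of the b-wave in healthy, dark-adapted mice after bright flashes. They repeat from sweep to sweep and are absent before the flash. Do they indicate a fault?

No, those are almost certainly oscillatory potentials, a normal response of inner retinal circuits involving amacrine cells. Bright flashes in dark-adapted mice typically produce four to six wavelets at roughly 100 to 150 Hz. Their repeatability and absence before the flash are just what you'd expect, so carry on recording.

- To measure them, sample at 2 kHz or more and apply a zero-phase band-pass filter of about 75 to 300 Hz, then report summed amplitudes and peak times.
- To measure the b-wave without them, low-pass a copy at about 50 to 60 Hz, and treat every group the same way.

Keep the unfiltered traces, both for measuring the a-wave and because reduced or delayed oscillatory potentials can be an early sign of inner retinal dysfunction.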